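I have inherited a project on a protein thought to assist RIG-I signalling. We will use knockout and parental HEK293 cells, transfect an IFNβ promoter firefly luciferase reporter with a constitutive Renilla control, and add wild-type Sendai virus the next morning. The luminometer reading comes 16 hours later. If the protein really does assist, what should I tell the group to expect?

Transfection efficiency may differ between the lines, but the Renilla control is there to correct for it.

The harder matter is that I am predicting a helper's effect from one output under one kind of challenge. Removing a helper leaves the pathway running, and whether the output drops can depend on how it is driven, particularly if the driver also meddles with signalling.

Sendai both triggers RIG-I and carries antagonists, C and V, and my luciferase reports on just one promoter. The knockout might glow as brightly as its parent, and we would abandon a correct hypothesis. In mouse fibroblasts, wild-type Sendai gives undiminished interferon without TRAF6, a real contributor. Whether the antagonists cause this is unresolved, and its extension to a human reporter line is my conjecture.

I will tell the group to expect either a reduction or no change, and that no change would not make the protein dispensable. The same plate should carry established C- or V-deficient strains at matched dose and time, and transfected in vitro-transcribed double-stranded RNA as an unrelated trigger. I will add an NF-κB reporter, backed by IκBα transcripts, and blot for IRF3 activation and for phosphorylation of IRF7 expressed equally in both lines. A hidden contribution should emerge as a deficit somewhere in that set, which I will then try to rescue.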